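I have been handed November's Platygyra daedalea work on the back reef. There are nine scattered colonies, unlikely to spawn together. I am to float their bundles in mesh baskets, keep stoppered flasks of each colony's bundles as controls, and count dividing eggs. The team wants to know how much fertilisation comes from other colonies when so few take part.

Blank flasks would tempt me to call every basket embryo outcrossed. But this coral can fertilise itself in mesh even when sealed controls show nothing, so a yield of a percent or two might involve no neighbour at all.

I need parentage. I'll keep broods separate, genotype larvae, mothers and gravid neighbours, and let each mother be a candidate father. Outcrossing is then total fertilisation times the outcrossed share of genotyped larvae. Should that prove unaffordable, I'll report the total only as an upper limit and say it could be entirely selfed.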